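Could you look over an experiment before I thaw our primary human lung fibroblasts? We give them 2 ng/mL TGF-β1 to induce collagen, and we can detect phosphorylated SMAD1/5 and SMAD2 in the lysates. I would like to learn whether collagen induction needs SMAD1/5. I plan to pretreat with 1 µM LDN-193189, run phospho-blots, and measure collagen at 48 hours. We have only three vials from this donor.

Add a condition combining your LDN-193189 with 0.125–0.25 µM SB-431542. Although LDN-193189 alone shuts down BMP signaling, expect it to leave some TGF-β-induced phospho-SMAD1/5, so unchanged collagen would tell you little. One unproven explanation is that drug-bound ACVR1 still presents SMAD1/5 to TGFBR1. Slight TGFBR1 inhibition clears the remainder and mostly spares SMAD2.

Spend your first vial on calibration, since these concentrations were worked out in mammary cells.

1. Locate the phosphorylation peak, usually around an hour. A late harvest can look like successful inhibition.
2. Hold LDN-193189 at 1 µM and vary SB-431542 around the suggested range. Include unstimulated, TGF-β plus vehicle, and single-drug wells, plus 10 µM SB-431542 to block both branches.
3. Verify that LDN-193189 blocks a BMP4 response.
4. Take the lowest combination dose that puts phospho-SMAD1/5 at baseline with phospho-SMAD2 nearly intact.
5. Check that ID1 and ID3 induction drops while JUNB induction survives. If JUNB drops too, reduce the SB-431542.

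Then measure collagen under that condition.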